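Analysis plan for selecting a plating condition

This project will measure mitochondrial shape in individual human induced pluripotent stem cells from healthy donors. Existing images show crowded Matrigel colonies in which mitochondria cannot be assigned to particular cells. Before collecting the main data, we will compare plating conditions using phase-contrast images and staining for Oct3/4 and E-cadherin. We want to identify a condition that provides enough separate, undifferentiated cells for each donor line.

Surface, medium and dose will be analyzed as combinations, because pooling by dose would mix different outcomes. In human embryonic stem cells, continuous 10 µM Y-27632 weakens myosin II-dependent junctions and gives attached, dispersed growth on untreated polystyrene in fibroblast-conditioned medium. Substituting Matrigel preserves colonies, whereas substituting mTeSR prevents attachment. This evidence is narrow, and we will test whether it extends to induced cells.

The primary candidate will be untreated plastic with conditioned medium and 10 µM inhibitor. Alternatives will be poly-D-lysine with mTeSR and 10 µM, and Matrigel with conditioned medium and 20 µM. Inhibitor-free Matrigel colonies will serve as controls. Candidates will start at 10,000 cells/cm² and receive inhibitor throughout.

On day 3, we will count attached cells and calculate:

Contact index = Oct3/4-positive cells with linear E-cadherin at shared borders ÷ all Oct3/4-positive cells.

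Scoring will cover 50–100 cells in at least five areas, in three independent experiments. We will select the lowest index compatible with adequate attachment, Nanog expression, three-germ-layer potential and renewed colony formation on inhibitor-free Matrigel.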